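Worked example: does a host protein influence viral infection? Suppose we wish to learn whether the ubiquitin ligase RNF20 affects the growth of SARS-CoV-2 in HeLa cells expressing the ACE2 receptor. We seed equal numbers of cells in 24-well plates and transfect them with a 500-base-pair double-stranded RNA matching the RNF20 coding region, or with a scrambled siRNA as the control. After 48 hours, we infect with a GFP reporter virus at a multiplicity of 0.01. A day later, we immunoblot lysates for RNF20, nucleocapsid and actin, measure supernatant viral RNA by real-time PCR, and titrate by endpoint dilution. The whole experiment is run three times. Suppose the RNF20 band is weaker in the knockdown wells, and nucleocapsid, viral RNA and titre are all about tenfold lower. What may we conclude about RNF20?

Could the RNA itself have suppressed the virus? In HeLa cells, a 500-base-pair duplex activates PKR, RNase L and interferon signalling, which a roughly 21-base-pair scrambled siRNA largely avoids. Only the knockdown wells therefore spend 48 hours building an antiviral state, easily enough to cut a low-multiplicity infection tenfold. Translational shutdown and cell death could even explain the weaker RNF20 band. All three viral readouts would fall together, and every repeat would reproduce the artefact.

We should instead use several short RNF20 siRNAs, check viability and interferon-stimulated genes, and rescue with siRNA-resistant RNF20. From the present result, we cannot conclude that RNF20 affects viral growth.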